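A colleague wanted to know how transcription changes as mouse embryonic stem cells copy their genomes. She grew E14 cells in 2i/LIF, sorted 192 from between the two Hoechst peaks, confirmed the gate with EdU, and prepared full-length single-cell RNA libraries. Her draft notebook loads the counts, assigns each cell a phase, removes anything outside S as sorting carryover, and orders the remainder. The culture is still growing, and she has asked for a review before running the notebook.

Most people would start with Seurat's CellCycleScoring, but here it will probably label more than half of these S-phase cells G1. That label only means that both scores are negative. Scores centered on zero would give about a quarter G1, but control genes are coarsely matched, so both can be negative in most cells. A mismatch with the human tumor markers is suspected, though unproven. The few S calls tend to be early S and the G2/M calls late S, so her filter would erase most of the progression.

She should remove the filter and derive her own markers, because these transfer poorly between systems.

1. Sequence DNA and RNA from the same fresh cells, including G1 controls.
2. Correct DNA counts in 40–80 kb bins against G1, and call replicated bins with a two-state hidden Markov model.
3. Calculate 100 × replicated bins / analyzed bins, keeping cells at 10–90%.
4. Fit log expression against this score with generalized additive models, selecting expressed genes at a false discovery rate of 0.05.
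5. Check that a diffusion map of these genes follows replication, then order her original cells, confirming that Plk1 rises.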